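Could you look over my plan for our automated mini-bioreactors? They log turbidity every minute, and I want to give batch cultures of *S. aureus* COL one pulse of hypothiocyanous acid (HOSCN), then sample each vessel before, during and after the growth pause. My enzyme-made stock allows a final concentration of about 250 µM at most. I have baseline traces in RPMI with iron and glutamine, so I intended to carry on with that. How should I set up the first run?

Fill the vessels with LB. Although thiol-poor RPMI seems less likely to quench HOSCN, COL barely slows in it at 250 µM, so you might have no pause to sample. In LB, expect 135–250 µM to give a recoverable delay of one to two hours. Pulse at the equivalent of OD540 0.5 and titrate across that range in your own vessels. This difference is unexplained and rests on one strain, so also give an RPMI vessel your top dose from the same batch, with buffer controls for both media. If neither culture pauses, check the stock.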